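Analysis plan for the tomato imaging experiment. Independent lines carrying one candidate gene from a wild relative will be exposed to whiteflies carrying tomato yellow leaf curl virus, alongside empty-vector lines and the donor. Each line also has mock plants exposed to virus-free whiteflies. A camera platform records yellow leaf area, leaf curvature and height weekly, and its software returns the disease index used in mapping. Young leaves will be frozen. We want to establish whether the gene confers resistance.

Symptoms of one infection need not improve together. A lone gene can reduce virus tenfold or more and restore leaf colour while barely changing leaf shape, so a pooled index can understate its effect.

We will therefore export yellow area, curvature and height as three separate outcomes, with genotypes masked, and express each relative to mocks of the same line. At each date, every line will be compared with empty-vector controls by a Mann–Whitney test per outcome, with Holm correction across all comparisons. Matching the donor is not a criterion.

Viral DNA will be measured by qPCR, with fold reduction calculated as control load divided by line load. Because the evidence for symptoms diverging comes from a single system, we will plot each outcome against load to learn which responds here, then specify it before repeating the experiment.

We will conclude resistance if independent lines reproducibly show lower load and improvement in at least one outcome. Persistent symptoms will be reported as incomplete protection. Improvement without lower load will be reported as possible tolerance.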